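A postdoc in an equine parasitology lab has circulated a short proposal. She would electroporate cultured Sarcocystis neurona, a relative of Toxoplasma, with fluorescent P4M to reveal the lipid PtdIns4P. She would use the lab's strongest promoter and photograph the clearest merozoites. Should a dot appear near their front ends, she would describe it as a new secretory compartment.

**Review.** A dot alone would not justify that description. In cultured RH Toxoplasma tachyzoites, heavy P4M expression often manufactures just such a dot from small vesicles bearing dense granule cargo. Whether Sarcocystis responds alike is unsettled, but if so, she would be naming a product of her probe.

She should stain a Sarcocystis dense granule protein and tally clusters in that channel across bright, dim and untransfected parasites, about 50 each. Equal rates let her keep P4M. If rates track brightness, she should move to dim cells and score again.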